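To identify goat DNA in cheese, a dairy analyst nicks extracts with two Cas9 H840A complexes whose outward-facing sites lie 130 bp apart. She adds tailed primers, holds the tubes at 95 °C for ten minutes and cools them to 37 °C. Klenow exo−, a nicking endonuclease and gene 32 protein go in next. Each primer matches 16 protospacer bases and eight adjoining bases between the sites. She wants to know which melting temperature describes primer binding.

The relevant melting temperature belongs to whichever bases can pair, so it can be derived by tracing the first copy.

When Cas9 occupies the far site during extension, that copy apparently terminates at the site's inner boundary. The reverse primer can then use only its bases between the sites, and these need a melting temperature above 50 °C unaided.

Here, ten minutes at 95 °C denatures Cas9 and releases the DNA before any polymerase is present. The heat also separates the strands, letting the primers anneal on cooling. Each template strand is nicked only at its own primer's site, because the other nickase cut the other strand. Klenow thus meets neither a protein nor a break at the far protospacer, and copies through it.

The resulting strand offers 16 + 8 = 24 bases to the reverse primer. The analyst should calculate the nearest-neighbor melting temperature over all 24, omitting the tail, which has no partner initially. She can then balance the pair and screen for dimers in the normal way. The eight inner bases need no separate threshold.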